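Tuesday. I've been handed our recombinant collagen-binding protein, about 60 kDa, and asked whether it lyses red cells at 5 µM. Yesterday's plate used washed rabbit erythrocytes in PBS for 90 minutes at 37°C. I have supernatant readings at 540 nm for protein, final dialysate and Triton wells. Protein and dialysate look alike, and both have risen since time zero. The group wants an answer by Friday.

That rise bothers me. Dialysate contains no protein, and washed cells can break down without any. Our sample could be shielding them from that damage while lysing some itself, so matching dialysate doesn't clear it. Activity as large as that background could be concealed.

I'll rerun the plate, adding wells of 5 µM bovine serum albumin made up in the dialysate. Those will define zero: percent lysis = 100 × (A_sample − A_albumin) / (A_Triton − A_albumin), with A meaning absorbance. Plain dialysate gets its own column. Until then, I can only write "no higher than buffer."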